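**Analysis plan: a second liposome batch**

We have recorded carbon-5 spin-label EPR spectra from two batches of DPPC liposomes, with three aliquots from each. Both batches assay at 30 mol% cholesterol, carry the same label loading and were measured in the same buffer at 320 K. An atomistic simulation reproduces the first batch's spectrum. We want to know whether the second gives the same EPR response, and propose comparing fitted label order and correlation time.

Cholesterol content is identical in these batches, and the comparison is between label and label. Errors arise when a probe's response to added cholesterol is assigned to unlabelled chains: in simulated fluid DPPC, the probe can slow twofold while the host mainly gains order. That pattern varies between laboratories and should be checked by NMR relaxation whenever host times matter.

Here we make no such inference, so we will proceed as proposed. We will fit every spectrum with identical settings and judge batch differences in order and time against the scatter among aliquots.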